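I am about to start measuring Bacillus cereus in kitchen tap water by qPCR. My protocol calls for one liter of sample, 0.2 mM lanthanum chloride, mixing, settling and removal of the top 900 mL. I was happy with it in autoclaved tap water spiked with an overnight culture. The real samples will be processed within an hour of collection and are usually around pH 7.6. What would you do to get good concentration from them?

Stir 1.68 g of sodium bicarbonate into every liter before the lanthanum goes in. Without this 20 mM addition, a protocol that succeeds in autoclaved water can fail to concentrate bacteria from the tap at all. Too little alkalinity is the probable explanation, though it is not proven. Leave the pH alone, because tuning it between 7 and 9 will not restore capture.

Once the powder dissolves, add 2 mL of 100 mM LaCl₃. Mix for 20 minutes, wait 60 minutes, and lift off the upper 900 mL, keeping some. Mix the remaining floc phase thoroughly before sampling.

Visible flocs do not prove capture. Spike fresh kitchen water at 10⁶-10⁷ CFU per liter and compare replicates with 0, 10 and 20 mM bicarbonate. From the two qPCR concentrations, calculate:

Efficiency (%) = 100 × 0.1 × C_floc / (0.1 × C_floc + 0.9 × C_supernatant).

Look for more than 60%, since 10% is what plain pouring would give. B. cereus tends to be captured well, but other species may reach only half or less.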